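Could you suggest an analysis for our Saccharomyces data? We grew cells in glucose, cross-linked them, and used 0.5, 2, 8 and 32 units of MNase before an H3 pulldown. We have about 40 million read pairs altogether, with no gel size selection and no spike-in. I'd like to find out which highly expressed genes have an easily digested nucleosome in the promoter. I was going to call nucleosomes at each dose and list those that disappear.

Your list would miss many, because those nucleosomes are already in pieces at 0.5 units and never give a normal-sized peak. Fortunately, skipping the gel preserved the pieces.

Build your search on the 0.5-unit fragments shorter than 140 bp. Most importantly, normalize them against their own total, since intact nucleosomes overwhelm them in a combined track. Do likewise at each dose, and separately for 140–200 bp fragments. You don't need spike-ins. Aim for over roughly 92,000 short fragments at 0.5 units, or 1.3 per nucleosome.

Call peaks in that track, dropping any with under five fragments. Retain those clear of ordinary nucleosomes, or at least four times stronger than the normalized 0.5-unit mononucleosome signal.

Next, verify that they weaken toward 32 units: take the log2–log2 slope of short signal against dose, with a pseudocount, and correct for GC. Report genes with strongly negative slopes within 200 bp upstream.

Your H3 pulldown ties this signal to histones, although it cannot tell unwrapped nucleosomes from hexasomes or remodeling intermediates.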